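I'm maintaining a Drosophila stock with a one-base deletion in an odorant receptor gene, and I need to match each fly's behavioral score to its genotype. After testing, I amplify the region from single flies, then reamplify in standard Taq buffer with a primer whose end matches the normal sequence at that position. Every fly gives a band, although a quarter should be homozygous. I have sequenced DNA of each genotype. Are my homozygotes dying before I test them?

They may be hiding among your positives, because Taq can amplify a one-base deletion at 1.5 mM MgCl₂. Take your sequenced DNAs through two parallel tests. Raise annealing temperature stepwise in your present buffer, using 16–30 cycles. Also vary MgCl₂ from 0.75 to 1.5 mM at constant dNTPs, with 0.05 mM increments up to 1.0. A slim interval near 0.8–1.0 mM can exclude deletions even at 40–45 cycles. Success with heat alone is inconsistent across labs, so verify your choice: normal and heterozygous DNA must amplify repeatedly while homozygous mutant DNA stays negative. Then retype the flies.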